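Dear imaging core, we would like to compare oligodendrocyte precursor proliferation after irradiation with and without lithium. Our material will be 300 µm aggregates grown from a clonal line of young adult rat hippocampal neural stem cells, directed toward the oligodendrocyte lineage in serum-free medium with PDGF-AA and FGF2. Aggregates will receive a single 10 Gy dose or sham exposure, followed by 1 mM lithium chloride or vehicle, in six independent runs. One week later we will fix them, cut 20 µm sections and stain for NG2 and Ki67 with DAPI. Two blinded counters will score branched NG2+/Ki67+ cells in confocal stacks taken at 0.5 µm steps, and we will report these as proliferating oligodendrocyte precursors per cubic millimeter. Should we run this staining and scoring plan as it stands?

NG2 is not unique to oligodendrocyte precursors. In brain tissue it also marks pericytes and some macrophages or microglia after injury, which would ordinarily argue for adding Olig2 or Sox10. These aggregates, however, come from a clonal neural line with no vasculature or blood supply. To distort the comparison, the line itself would have to generate a substantial population of branched, cycling, NG2-positive cells of another lineage. Serum-free medium with PDGF-AA and FGF2 gives little reason to expect that.

Ki67 can linger in recently arrested cells, but the protein turns over within hours, whereas fixation comes 168 hours after exposure. Durably arrested cells should mostly have lost it, so it remains a reasonable marker of the cycling population at one week.

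Irradiation could enlarge nuclei and make them appear in more sections. Assuming a diameter that rises from 7 to 9 µm, the effective sampling depth of a 20 µm section rises from 27 to 29 µm, a bias of about 7%. That ignores missed nuclear fragments, but it is small beside the likely effect of 10 Gy and should largely cancel between irradiated groups. Steps of 0.5 µm give more than a dozen planes through each nucleus, enough to assign surrounding NG2 staining to the right cell in most cases.

A radius of 150 µm is within the typical range of oxygen diffusion in tissue, so a large dead core is not expected at that size, and staining cut sections removes the problem of antibody penetration into whole aggregates. Counts per cubic millimeter reflect precursor abundance as well as cell cycle entry, but that is consistent with the stated readout, a density of proliferating precursors. Six independent runs and two blinded counters provide appropriate replication and protection against scoring bias.

With good confidence, the staining and scoring plan should be run as it stands.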